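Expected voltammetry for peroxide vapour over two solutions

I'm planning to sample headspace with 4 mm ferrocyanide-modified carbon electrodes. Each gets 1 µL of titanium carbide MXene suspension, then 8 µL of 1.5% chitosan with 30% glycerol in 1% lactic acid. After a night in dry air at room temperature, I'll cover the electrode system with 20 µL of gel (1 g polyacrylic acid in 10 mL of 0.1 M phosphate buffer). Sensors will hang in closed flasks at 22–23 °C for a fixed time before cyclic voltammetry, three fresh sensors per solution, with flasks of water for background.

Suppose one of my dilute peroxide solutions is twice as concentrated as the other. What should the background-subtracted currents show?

Over a dilute solution, peroxide's vapour pressure is proportional to its concentration. The vapour dissolves in the gel and oxidises the ferrocyanide mediator, which the electrode then reduces, giving extra cathodic current. With temperature and exposure time fixed, twice the solution concentration delivers about twice the peroxide.

You might wonder whether the night in dry air leaves the membrane too dehydrated to respond. However, glycerol retains water and keeps the chitosan pliable, and you then add 20 µL of aqueous gel, more than twice the volume from which the film was cast. Such a thin film should rehydrate readily and stay wet in the humid flask. All sensors, including the blanks, also share the same drying, so any residual offset subtracts out and any change in sensitivity cancels in the ratio.

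Both solutions should therefore give increased reduction current at about the same potential. Within the sensor's linear range, the stronger solution's background-subtracted current should be about twice the weaker one's, allowing for scatter among your three sensors.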